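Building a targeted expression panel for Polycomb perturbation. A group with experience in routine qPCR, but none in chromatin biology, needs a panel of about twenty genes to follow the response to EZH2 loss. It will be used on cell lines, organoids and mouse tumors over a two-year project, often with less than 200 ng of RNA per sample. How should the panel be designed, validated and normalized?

Use RT-qPCR, with separate human and mouse assays as needed.

1. Choose twelve targets that carry H3K27me3, EZH2's repressive mark, and rise after its loss in public datasets matching your tissue and growth formats. Include tissue-lineage genes, since Hox genes that respond in monolayers may keep the mark and stay silent in knockout organoids and tumors. Add EZH2, EZH1, MKI67, one interferon gene and four candidate references (TBP, HPRT1, PPIA, RPLP0).
2. Reverse transcribe 100 ng of DNase-treated RNA and run duplicates at 2 ng per well. Require 90 to 110% efficiency, single products and clean no-RT controls.
3. Validate in each system against its own controls before fixing the panel. Use knockout or, in culture, 1 µM tazemetostat for six days (responses may differ), confirming H3K27me3 loss by blot. Sort tumor cells to exclude stroma.
4. Normalize to the geometric mean of the three stablest references, with an aliquoted calibrator on every plate. Report targets undetectable in controls without fold changes.

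NanoString is better for degraded or FFPE RNA.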